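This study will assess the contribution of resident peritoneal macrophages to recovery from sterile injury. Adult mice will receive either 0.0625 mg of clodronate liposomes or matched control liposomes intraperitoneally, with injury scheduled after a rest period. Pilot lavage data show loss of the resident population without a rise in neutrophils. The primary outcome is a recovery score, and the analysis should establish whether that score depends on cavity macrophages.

The primary contrast will be interpreted as an effect of depletion in multiple tissues. Lavage alone cannot support a narrower claim, because this dose also reaches the circulation and eliminates most Kupffer cells.

Evidence across strains and suppliers is limited, so we will measure the loss with our own preparation. Separate cohorts from both arms will provide lavage, liver and omentum 24 hours after dosing, at injury and at completion.

Kupffer cells will be defined as F4/80-high and CD11b-intermediate regardless of TIM4. We will report their number and TIM4-positive percentage together. A recovered number with a depressed percentage will be classified as replacement. Omental TIM4 will be compared within CD102 subsets. Extended follow-up will use shielded bone marrow chimeras, since recruited cells can eventually express TIM4.

An additional depleted arm will receive 100,000–200,000 purified congenic cavity macrophages on day eight, before injury, and will be compared with depleted mice given vehicle. We will credit cavity-derived macrophages only if transfer improves recovery, and we will report any donor settlement in the omentum.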